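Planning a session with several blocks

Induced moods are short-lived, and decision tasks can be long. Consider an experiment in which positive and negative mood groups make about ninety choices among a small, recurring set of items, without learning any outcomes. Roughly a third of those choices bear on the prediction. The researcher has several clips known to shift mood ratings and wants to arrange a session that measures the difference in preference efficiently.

Most researchers would make three blocks, play a clip before each, and deal out the important trials equally. The mood ratings may then look excellent throughout. Yet the behavioral difference can contract with every block, leaving an average only half to two thirds of its starting size.

The better arrangement spends the opening block on the prediction. Run the important trials straight after the first clip, retaining just the fillers the task requires. Any that do not fit belong at the start of block two. Secondary questions come last, where their mood effects will probably be underestimated. Declare in advance that the opening block supplies the main group comparison.

The saving can be large because recruitment grows with the inverse square of the effect. Halving an effect calls for about four times as many people.

These magnitudes are provisional, so check persistence by graphing the gap between groups' choices in each pilot block. An even spread remains appropriate when that gap holds or when you are studying its time course. Tasks with feedback may behave differently, since learning can accumulate effects.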